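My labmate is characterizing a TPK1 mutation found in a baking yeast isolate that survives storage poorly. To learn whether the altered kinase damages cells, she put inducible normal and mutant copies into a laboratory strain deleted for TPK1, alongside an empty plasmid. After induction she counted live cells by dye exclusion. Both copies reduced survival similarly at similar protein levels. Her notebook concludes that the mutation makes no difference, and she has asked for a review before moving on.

The conclusion is premature, because the deletion strain still has Tpk2 and Tpk3, which overlap with Tpk1 in function. Inducing normal Tpk1 on top of them may produce enough kinase activity to kill, obscuring harm specific to the mutant.

She should measure both paralogs, then run all three plasmids with and without depletion of the abundant ones. Losing all three kinases is lethal, so she needs partial depletion, for example with a tunable degron, that leaves empty-plasmid cells healthy. She should deplete before inducing and verify depletion and equal Tpk1 levels at harvest. Each survival value is then divided by its empty-plasmid value under the same treatment, and the construct-by-depletion interaction is tested across independent experiments.

Recovery with normal Tpk1 alongside continued death with the mutant would point to a toxic gain of function. An inactive kinase should track the empty plasmid. If neither recovers, she should recheck depletion and vary induction.

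Such masking has little direct evidence behind it and may not occur here. Correcting the mutation in the original isolate would provide an independent check.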